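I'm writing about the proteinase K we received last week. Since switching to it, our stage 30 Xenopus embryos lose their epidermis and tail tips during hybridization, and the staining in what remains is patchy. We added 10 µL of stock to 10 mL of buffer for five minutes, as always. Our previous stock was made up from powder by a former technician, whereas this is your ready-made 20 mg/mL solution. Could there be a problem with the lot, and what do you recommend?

This looks like overdigestion, most likely because the new solution is more concentrated or more active than your old stock. A faulty lot is much less likely. Your dilution gives 20 µg/mL, whereas Xenopus protocols commonly use 10 µg/mL. If the old stock was 10 mg/mL, you have doubled the dose, and it may also have lost activity through storage and thawing.

We recommend titrating on one batch of stage 30 embryos with a reliable probe. Try 2.5, 5 and 10 µg/mL for five minutes, plus an undigested control. For accurate pipetting, dilute the stock to 1 mg/mL just before use and add 25, 50 or 100 µL per 10 mL. Choose the lowest dose that gives strong, even staining with intact tails. If you must run samples straight away, use 5 µg/mL.

Keep the temperature consistent, rinse promptly when the time is up, and refix for 20 minutes in 4% formaldehyde, after acetylation if you use it. If even the undigested embryos fall apart, suspect underfixation and fix a new batch in fresh MEMFA for one to two hours at room temperature.

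Should the undigested embryos stay intact while 2.5 µg/mL still causes damage, please send us the lot number and your results so we can investigate. You can omit digestion meanwhile, as many probes work adequately without it at this stage.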